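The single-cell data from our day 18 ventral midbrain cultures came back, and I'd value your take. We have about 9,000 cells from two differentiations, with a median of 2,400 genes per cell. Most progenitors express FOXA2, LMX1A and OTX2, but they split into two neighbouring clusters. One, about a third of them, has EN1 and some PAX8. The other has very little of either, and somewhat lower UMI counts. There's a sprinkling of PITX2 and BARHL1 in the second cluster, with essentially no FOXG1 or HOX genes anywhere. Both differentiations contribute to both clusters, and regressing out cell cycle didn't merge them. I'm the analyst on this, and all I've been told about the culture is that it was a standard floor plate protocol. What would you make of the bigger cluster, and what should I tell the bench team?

The bigger cluster is most likely floor plate patterned slightly too rostrally, towards caudal diencephalon and the subthalamic lineage. That territory shares FOXA2, LMX1A and OTX2 with midbrain, but lacks EN1 and produces PITX2 and BARHL1 cells. Your EN1/PAX8 third is the caudal midbrain population associated with good dopamine neuron yield.

First exclude dropout, given the lower UMIs. Downsample to equal depth and recluster, check mitochondrial and stress signatures, and compare pseudobulk profiles within each differentiation. Look for EN2, PAX5, CNPY1 and SPRY1 in the smaller cluster, and DBX1, WNT8B and BARHL2 in the larger. Enrichment of rostral genes is the strongest evidence, because shallow sequencing wouldn't produce it. If the split disappears, treat it as technical. If it persists without that enrichment, these could be rostral or incompletely specified midbrain cells, so label them "EN1-low" for now.

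I'd tell the bench team: "Floor plate induction worked, but up to two thirds of progenitors may be too anterior, which FOXA2/LMX1A/OTX2 staining would miss." Ask for their CHIR dose and timing, whether they use FGF8b, and when they stop Hedgehog stimulation, since early withdrawal can also leave EN1 low while those three markers look fine.

They can confirm by co-staining EN1 and LMX1A, then pilot CHIR increases of 0.1 to 0.2 µM, with and without 100 ng/mL FGF8b from about day 9 to 16. If Hedgehog stimulation stops after about a week, 2 µM purmorphamine through day 16 may help and deserves its own arm. They should pick the condition with the most EN1/LMX1A double-positive cells that retains FOXA2 and OTX2 without inducing HOXA2.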